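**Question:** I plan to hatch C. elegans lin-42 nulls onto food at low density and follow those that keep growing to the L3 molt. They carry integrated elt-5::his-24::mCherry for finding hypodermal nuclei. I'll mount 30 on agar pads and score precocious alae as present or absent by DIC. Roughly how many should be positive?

**Best answer:** You're asking a labelled animal to behave like an unlabelled one. That fails whenever the label acts on the process being watched, which it can do without obvious sickness.

In lin-42 nulls, such interference would make your count too low. Integrated scm::gfp nearly abolishes early alae, and mlt-10::gfp removes them from most animals, possibly because their many promoter copies tie up a necessary factor. The outcome therefore depends on the particular reporter.

Yours is the elt-5 reporter, which is known to leave the frequency of any alae intact in this mutant at this molt. The usual penetrance applies, so expect all or nearly all 30 to be positive. Score them as planned, counting partial alae as present.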